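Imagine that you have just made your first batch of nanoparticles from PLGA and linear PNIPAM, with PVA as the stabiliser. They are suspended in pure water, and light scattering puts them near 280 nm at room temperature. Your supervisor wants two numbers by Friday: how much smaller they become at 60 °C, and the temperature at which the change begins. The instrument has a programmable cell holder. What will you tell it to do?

You need two programmes, one for each number. It is tempting to creep upward a degree at a time and collect both, but that assumes each temperature has a single equilibrium size. With uncrosslinked PNIPAM, the hot size depends on how quickly you cross the transition, around 32–35 °C. A particle that would lose about half its diameter in a jump may barely shrink on a staircase. Longer holds are unlikely to help, because in water the difference persists.

Begin at 25 °C with five readings about 10 seconds apart. Look at the volume distribution, where a peak around 10–25 nm suggests free polymer. Keep the concentration fixed throughout.

Now comes the decisive step. Go directly to 60 °C at about 10 °C/min or faster, and record the rate the sample really achieves. Allow about 30 seconds, longer if it drifts in water, and take five more readings. Return to 25 °C, confirm that the original distribution comes back, and complete three to five cycles.

For the transition temperature, run separately from 30 to 36 °C in 1 °C steps, followed by 38, 40 and 60 °C. Expect a larger final size. Your effective rate is the step size divided by all the time spent ramping, holding and reading.

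If the programmes disagree, run continuous ramps from 0.1 °C/min up to your fastest, resetting at 25 °C each time. Fit the hot diameter to d = a − b·log₁₀(rate). The evidence for that curve is narrow, so find your own coefficients.

Finally, report 100 × (1 − hot diameter/cold diameter), with the rate, weighting, medium and time since heating. Had you used saline or PBS, you would read promptly and add a water control, because aggregation can continue for hours. Had you made crosslinked microgels, which generally equilibrate, the staircase would have served.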